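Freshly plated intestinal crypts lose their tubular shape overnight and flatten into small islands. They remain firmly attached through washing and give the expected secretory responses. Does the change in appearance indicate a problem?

No, this is normal for crypts plated on a coated surface. Without surrounding tissue or a three-dimensional gel to support the tube, the crypt opens out and its cells spread into a patch of epithelium, usually within a day. Firm attachment and the expected secretory responses are the best evidence that the cultures are healthy, so I'd carry on with the protocol as it is.

For routine checks, these are the useful things to look for:

- Healthy islands contain closely packed cells with a cobblestone appearance, sometimes with a thicker centre where the crypt first settled.
- Some floating cells and debris on the first morning are expected, because not everything in a digest survives. Your usual washes should clear them.
- Deteriorating cultures show rounded or granular cells, retracting edges and patches that lift, often alongside rising basal secretion and a weaker response to the positive control.

Keep the interval between plating and assay consistent, ideally around 18 to 24 hours for secretion, because these are short-lived cultures and small intestinal ones generally decline sooner than colonic ones. It's worth photographing a few wells now, while they are working well, so you have a reference for judging future preparations.

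You would only need a different format if your question changed. Organoids embedded in Matrigel are better for crypt architecture or long-term growth, while monolayers on permeable inserts or tissue in an Ussing chamber let you stimulate the apical and basolateral sides separately.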